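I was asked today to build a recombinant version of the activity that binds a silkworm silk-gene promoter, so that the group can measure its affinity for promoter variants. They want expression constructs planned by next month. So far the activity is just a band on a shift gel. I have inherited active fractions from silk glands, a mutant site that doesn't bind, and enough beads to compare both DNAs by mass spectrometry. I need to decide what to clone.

Above all, I must swap the supernatants between bead types before identifying anything. Half my material will meet mutant beads and then fresh wild-type beads. The other half will meet wild-type beads and then fresh mutant beads. That strips sticky proteins from both and drains the factor from my control. With just one side-by-side binding, I could clone an abundant bystander and dismiss a real subunit for turning up on mutant DNA.

I'll match DNA loading, use gel-shift salt with titrated poly(dI-dC), and allow a cold hour per round. There is little evidence on how generally this works, so I'll assay the first supernatants. If wild-type beads leave much activity, I'll repeat that round in both halves. Heavy loss on mutant beads, or decay over two incubations, would rule the scheme out.

After identical washes and salt elution of the second beads, I'll submit the active fraction and its control, then rank by spectra and distinct peptides.

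I may need several constructs, because subunits can be inactive alone. I'll translate the leaders separately and in combination, and commit once they match the native shift and competition pattern and antibodies against them supershift the gland complex.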